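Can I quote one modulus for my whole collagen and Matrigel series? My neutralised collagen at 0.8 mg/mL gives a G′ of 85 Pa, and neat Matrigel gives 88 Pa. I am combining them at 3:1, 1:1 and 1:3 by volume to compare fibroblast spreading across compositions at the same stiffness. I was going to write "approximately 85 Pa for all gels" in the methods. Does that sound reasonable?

Your collagen starts at only 0.8 mg/mL, and those ratios take it down to 0.6, 0.4 and 0.2 mg/mL. Stiffness falls much faster than concentration, and the Matrigel, itself diluted, is unlikely to compensate for a sparse, poorly connected network. Expect G′ to hold at 25% Matrigel and drop below both pure gels at 50% and 75%.

As a rough, unvalidated guide, dilution alone gives G′ = 85(1−f)² + 88f², where f is the Matrigel fraction. That is about half your intended stiffness at 1:1, though the formula may exaggerate softening at 3:1.

The pattern has thin support and may vary between lots, so measure each blend in triplicate with one Matrigel lot. Set the gels on the rheometer for 30 minutes at 37 °C, read at 1 Hz and 1% strain, and report each modulus. Compare fibrils with buffer-diluted collagen by confocal reflection.

You cannot attribute spreading in softened gels to composition alone. To avoid diluting collagen, fix its final concentration using a stronger stock, then remeasure, since stiffening is possible.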